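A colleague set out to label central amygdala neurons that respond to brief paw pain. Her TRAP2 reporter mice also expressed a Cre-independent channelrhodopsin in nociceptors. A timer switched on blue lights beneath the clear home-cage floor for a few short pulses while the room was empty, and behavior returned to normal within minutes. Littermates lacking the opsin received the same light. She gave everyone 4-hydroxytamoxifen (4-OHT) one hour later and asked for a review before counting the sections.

A hasty verdict would reject these sections as labeled too early and send her to repeat the work with a five-hour delay, probably missing the response altogether. Such a wait helps when delivering the stimulus itself excites the central amygdala and the stimulus has effects that outlast delivery. Injected formalin is the familiar case, because CreER induced by restraint and puncture needs time to fade while pain-related activity carries on.

Here a timer delivered the stimulus in the home cage. Nobody held or pricked the mice to stimulate them, so there is no such response to wait out. The 4-OHT injection involves handling, but that is shared by both groups and would occur at any delay. Her target is also a brief response, which calls for dosing near its Fos peak.

The one-hour schedule is appropriate, and counting should go ahead. She should score each side and subdivision at matched rostrocaudal levels, then compare opsin-positive mice with their light-exposed littermates, using each animal as one replicate.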